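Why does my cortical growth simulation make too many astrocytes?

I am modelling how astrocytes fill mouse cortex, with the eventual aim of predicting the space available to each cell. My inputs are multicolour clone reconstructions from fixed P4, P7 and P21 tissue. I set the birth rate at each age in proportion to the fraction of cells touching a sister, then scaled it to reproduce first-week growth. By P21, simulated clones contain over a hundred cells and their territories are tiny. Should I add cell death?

Replace the birth rate before adding death. Your input stays around 20% throughout this period, so the model keeps dividing at its first-week pace long after real astrocytes have nearly stopped.

Think of the bookkeeping as change in pair number = pairs formed − pairs separated. Both terms shrink as cortex matures. Late sisters travel little, and some seem never to part, leaving plenty of pairs with hardly any births.

Constrain births with age-specific EdU measurements and your observed clone sizes, letting the rate approach zero by P21. Give separation its own age-dependent parameter. To estimate it, measure distances between EdU-positive sisters after 24-hour and 48-hour delays, with fixation at both P4 and P7. The two delays show movement, and the two ages show its slowing.

Then use the paired fraction as an output to check. It should remain roughly level, while clones plateau near eight cells and territories enlarge by about two thirds after P7. Permanent stalling is only inferred from fixed tissue, so try very slow separation as well.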